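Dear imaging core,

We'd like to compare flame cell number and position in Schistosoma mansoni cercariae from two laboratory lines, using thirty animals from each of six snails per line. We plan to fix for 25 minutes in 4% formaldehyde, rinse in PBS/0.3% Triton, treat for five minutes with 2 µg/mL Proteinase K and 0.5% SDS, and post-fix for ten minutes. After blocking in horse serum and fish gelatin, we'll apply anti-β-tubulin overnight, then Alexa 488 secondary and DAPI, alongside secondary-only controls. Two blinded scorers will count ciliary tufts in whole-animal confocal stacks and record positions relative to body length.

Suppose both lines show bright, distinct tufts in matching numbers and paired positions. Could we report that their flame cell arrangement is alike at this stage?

Two lines could look alike despite a real difference if the method consistently missed the cells that differ, or counted other structures in their place. Secondary-only controls would reveal neither problem, so both need weighing against cercarial anatomy.

The glycocalyx and tegument restrict antibody entry, and poor penetration could leave the same superficial subset stained in both lines. Here, however, Triton, SDS and Proteinase K address that barrier directly, and the antibody has all night to cross a body only a few tens of micrometres thick. That depth is also comfortably within confocal reach. Excessive digestion could destroy tufts, but the treatment is brief, mild and bracketed by fixation. Either fault would tend to produce faint or ragged tufts, missing partners and variable counts, which conflicts with the supposed result.

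Mistaken identity deserves more attention because β-tubulin also occurs in nerves, sensory endings and ciliated stretches of excretory duct. Flame cell tufts are compact internal bundles, distinguishable in stacks from thin nerve fibres and surface cilia. Duct cilia are the closest mimic and could slightly inflate an absolute count. To conceal a difference between lines, though, they would have to replace missing flame cells in both number and position, on both sides, which is improbable. Acetabular gland fluorescence is broader and should not resemble distinct tufts.

Tail loss could remove the pair near the tail base, but would be obvious in whole-animal stacks. Contraction shifts positions, although scaling to body length removes much of that effect, and the remainder is unlikely to cancel a real displacement across six snails per line. Staining cannot establish that the cells beat or connect to identical ducts, but the proposed statement claims neither.

The work can go ahead as planned. Given the described result, the risk of a concealed difference is low, and it would be reasonable to report with good confidence that flame cell number and arrangement are alike in cercariae of these two lines, within the precision measured.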